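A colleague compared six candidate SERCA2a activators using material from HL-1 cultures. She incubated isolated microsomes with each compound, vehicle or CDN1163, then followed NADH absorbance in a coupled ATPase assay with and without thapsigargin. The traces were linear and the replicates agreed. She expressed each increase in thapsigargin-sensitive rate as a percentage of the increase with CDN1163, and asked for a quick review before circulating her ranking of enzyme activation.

Her analysis is appropriate. CDN1163 becomes a doubtful standard in caffeine-release assays on intact HL-1 cells, where it can greatly slow cytosolic calcium clearance and inflate the fluorescence response. She measured ATP turnover in microsomes, so extrusion from a cell contributes nothing to her signal, and the thapsigargin subtraction isolates SERCA activity. She can keep the usual calculation, 100 × (compound rate − vehicle rate) / (CDN1163 rate − vehicle rate), state the reference concentration and circulate the ranking as planned.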